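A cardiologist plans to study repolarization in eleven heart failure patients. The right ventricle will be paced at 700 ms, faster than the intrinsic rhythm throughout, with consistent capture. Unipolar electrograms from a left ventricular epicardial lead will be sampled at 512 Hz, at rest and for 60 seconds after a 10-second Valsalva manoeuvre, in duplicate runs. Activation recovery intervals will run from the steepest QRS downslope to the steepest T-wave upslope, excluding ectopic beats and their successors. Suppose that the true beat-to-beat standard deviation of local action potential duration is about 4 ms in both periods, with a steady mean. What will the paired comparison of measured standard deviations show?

The activation recovery interval tracks local action potential duration. Constant pacing removes the changes in cycle length that Valsalva would otherwise cause, and excluding ectopic beats and their successors removes the remaining rhythm disturbances.

Sampling at 512 Hz gives a point about every 2 ms, which might seem coarse against a 4 ms standard deviation. However, rounding adds an error with a standard deviation of only about 0.56 ms per landmark, or roughly 0.8 ms per interval. Independent errors add as variances, so 4 ms becomes about 4.1 ms, and this applies equally to both periods. Ordinary noise in locating the T-wave upslope may raise both values a little further.

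Each minute provides about 85 beats, so an individual standard deviation will be uncertain by roughly 0.3 ms, and less after averaging duplicates. Patients will therefore show small differences in either direction.

The measured standard deviations should be about 4 ms, or slightly above, both at rest and after Valsalva, with a mean paired difference near zero and no significant change expected.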